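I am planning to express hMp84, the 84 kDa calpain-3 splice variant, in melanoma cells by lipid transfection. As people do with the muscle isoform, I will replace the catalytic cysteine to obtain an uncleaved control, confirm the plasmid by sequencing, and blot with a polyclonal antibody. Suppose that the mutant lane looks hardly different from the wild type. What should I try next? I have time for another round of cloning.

Your control asks one change to do two jobs: stop a protein from cutting, and stop it from being cut. Those coincide only when it is its own main attacker. Otherwise its cleavage sites stay open to the rest of the cell, and further changes to the catalytic machinery will not close them.

The muscle isoform meets that condition, but you cannot assume that your variant does in melanoma cells. You could spend your cloning round on a double mutant, see the same bands, and wrongly decide that the enzyme resists inactivation.

Similar lanes are the expected result for hMp84 here. Wild type and mutant each give a strong full-length band and similar fragments, probably generated by other proteases, although the evidence is limited and no enzyme has been identified. The clear difference is in the cells, which detach and decline with wild type and are little affected by the mutant.

So repeat the comparison with empty vector at 24 hours, lysing a parallel set straight into denaturing buffer to see whether the fragments arise during extraction. Collect and count floating and attached cells separately. Then assay cleavage of a substrate. If the mutant matches empty vector in that assay while the wild type exceeds it, keep it as your inactive control, and stop calling it uncleaved.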